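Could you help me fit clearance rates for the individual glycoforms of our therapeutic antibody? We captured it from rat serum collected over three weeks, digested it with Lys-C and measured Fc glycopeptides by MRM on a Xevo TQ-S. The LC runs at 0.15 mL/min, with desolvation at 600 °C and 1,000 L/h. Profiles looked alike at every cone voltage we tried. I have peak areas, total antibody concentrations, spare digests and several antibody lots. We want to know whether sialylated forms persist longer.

Check the glycoform fractions before fitting anything. Your heat and gas settings may strip sialic acid during spraying and drying, which an unchanging cone response cannot exclude. If the resulting fragments are integrated with a native smaller glycoform, its curve will mix two populations and blur any difference in clearance.

1. Monitor the sensitive m/z 138 product ion. At a sialylated parent's retention time, integrate the parent, P, and the form with one less sialic acid, D. Calculate F = D/(D + P). Resolve the native smaller form chromatographically or use a pure standard.
2. Measure F at your present settings. Then move to about 400 °C, 400 L/h and 3 kV capillary, with the cone at 45 V and the offset at 55 V.
3. Run a factorial design in temperature, gas flow and capillary voltage, with replicated center points. This is the essential step, and heat and gas will probably matter most. Model both F and P, and minimize F while keeping enough signal for your last time point.
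4. Screen cone voltage and offset. If F stays level, tune them for sensitivity. Evidence for their small role is limited to one instrument model and one peptide backbone, so do check.
5. Analyze one lot by both the revised MRM method and released-glycan HILIC with fluorescence detection. For each glycoform, calculate k as the HILIC fraction divided by the MRM fraction. Corrected fractions are kA/Σ(kA), where A is peak area.
6. Validate those factors on the other lots, watching for low sialylated values.
7. Reinject the rat digests and multiply each corrected fraction by the total antibody concentration. For an intravenous dose, calculate apparent clearance as that glycoform's dose divided by its area under the concentration curve, extrapolated to infinity. Compare glycoforms within each animal.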